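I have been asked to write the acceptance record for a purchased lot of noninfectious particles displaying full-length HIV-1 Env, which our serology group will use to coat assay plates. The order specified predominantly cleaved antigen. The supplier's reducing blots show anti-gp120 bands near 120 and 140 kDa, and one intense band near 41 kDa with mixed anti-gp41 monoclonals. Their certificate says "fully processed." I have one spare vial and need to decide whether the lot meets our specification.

What does the certificate rest on? Free gp41 tells me that some cleavage occurred. To get to "fully," I would have to assume that the mixture also sees gp160, and even a large antibody pool can miss precursor while staining gp41 intensely. Size does not help, since gp160 can migrate near 140 kDa. I will treat that band as probable precursor and divide the vial as follows.

First comes the test that matters most. I will confirm that this strain carries the 2F5 epitope in the membrane-proximal external region (MPER), then probe a parallel blot with 2F5 at 2 µg/ml, alongside known gp160 and Env-free particles. Even weak specific staining at 140 kDa, with none at 120, supports precursor. I can interpret a blank only if a similar amount of control gp160 is visible.

Second, I will denature and reduce an aliquot, digest it to completion with PNGase F, and probe with anti-gp120. Products near 60 and 90 kDa indicate gp120 plus precursor, while convergence near 60 favors glycoforms. Endo H will not do, because it can leave both near 90.

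Third, I will run lectin blots at about 2 µg/ml. GNA should favor a precursor's immature, mannose-rich glycans. AAL binds fucose and often favors the lower band, though it may stain both. These are only supporting data, since different sugars do not establish a shared polypeptide.

Fourth, with the bands assigned, I will calculate lower/(lower + upper) from background-subtracted, unsaturated anti-gp120 intensities, leaving anti-gp41 signals out. Transfer, antibody binding and shedding make this approximate, so a value near one half would not justify "predominantly."

The antibody discrepancy is thinly documented and unexplained, so I need these checks before disputing the certificate. Meanwhile, the record will read "gp120 and putative uncleaved gp160, acceptance pending."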